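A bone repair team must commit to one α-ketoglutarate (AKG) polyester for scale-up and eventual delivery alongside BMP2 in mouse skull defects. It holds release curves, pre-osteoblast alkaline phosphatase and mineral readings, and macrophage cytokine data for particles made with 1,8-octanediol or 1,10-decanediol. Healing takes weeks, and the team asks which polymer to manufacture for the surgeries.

Ordinarily one picks the slowest release, but that counts only AKG. Each hydrolyzed repeat unit also yields one diol, so an engulfed particle delivers both equally. Schematically, net response equals AKG benefit minus diol harm, and a poorly tolerated diol makes it negative. This probably explains why decanediol particles inhibit differentiation while octanediol particles encourage it.

Hence, select by cellular response first. Confirm increased phosphatase and mineral without the cytokine amplification typical of decanediol, then manufacture the octanediol polyester (1:1, 120 °C, vacuum, 36 hours) as small particles. Repair itself still needs testing against BMP2 alone.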